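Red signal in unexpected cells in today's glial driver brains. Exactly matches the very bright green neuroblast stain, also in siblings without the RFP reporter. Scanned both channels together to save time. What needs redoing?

This is almost certainly green fluorescence bleeding into the red detector, since it follows the bright stain and appears without RFP. You should only need to redo the imaging, using the same slides.

1. Scan sequentially, with the 488 nm laser off while you collect red. Switching between lines is usually fast enough.
2. Excite RFP at 561 nm and collect roughly 580 to 630 nm, with green at about 500 to 540 nm. Lower the 488 nm power until the neuroblasts no longer saturate.
3. Start with a sibling lacking RFP. Watch the red channel and turn off the 488 nm laser. If the neuroblasts vanish, you have confirmed bleed-through.
4. Set the red gain on a reporter brain, check that the sibling stays dark, and reimage the set with those settings.

If the signal persists with only the 561 nm laser on, and you used a red secondary, it is probably recognizing the neuroblast primary. Check the host species and stain fresh brains with highly cross-adsorbed secondaries, including a control without the anti-RFP primary. Moving the neuroblast marker to far red also gives better spectral separation next time, though it won't cure antibody cross-reactivity.

Today's green images are usable if unsaturated, but don't score driver expression or colocalization from the red ones. Keep the slides dark at 4°C and rescan within the next few days.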